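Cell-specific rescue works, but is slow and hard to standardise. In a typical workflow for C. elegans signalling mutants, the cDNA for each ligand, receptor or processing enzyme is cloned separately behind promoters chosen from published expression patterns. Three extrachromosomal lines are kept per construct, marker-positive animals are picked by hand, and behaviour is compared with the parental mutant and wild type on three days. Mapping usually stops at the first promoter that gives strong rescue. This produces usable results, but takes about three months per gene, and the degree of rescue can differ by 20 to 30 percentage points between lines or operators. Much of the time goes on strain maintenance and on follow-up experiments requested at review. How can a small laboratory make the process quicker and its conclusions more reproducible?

The best investment is to replace arrays with single-copy insertions at one landing site, built from a reusable promoter library, and to score behaviour automatically. That tackles both line and operator variation while leaving fewer strains to maintain.

1. Build the library once. Put eight to twelve promoters into a Golden Gate or Gateway system with an SL2 fluorescent reporter, so each gene needs only one new cDNA part. Check promoter choices against CeNGEN and confirm expression by imaging.

2. Insert by recombinase-mediated cassette exchange or MosSCI. Allow two to four weeks, and keep two verified isolates. Homozygous lines need no marker picking.

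3. Map in parallel. Test neurons, intestine, muscle and hypodermis together, then subdivide every positive. Stopping at the first rescue is particularly misleading for ligands, which can work from cells that never normally make them. Proprotein convertases sometimes rescue from outside the tissue making their substrates, possibly through secretion. For other phenotypes they rescue fully from particular neurons and fail elsewhere, so check yours with this panel and the removal in step 5.

4. Standardise the assay. Use timed egg lays, fixed temperature and lawn age, coded plates and video analysis such as Tierpsy. Start with three or four plates per genotype on each of three days, adjusting to pilot variance. Treat plates as replicates and days as blocks, with mutant and wild type in every session.

5. Start the predictable review experiments immediately. These are usually a second allele, an endogenous reporter and cell-specific removal, since rescue shows only sufficiency. Cre/lox suits secreted ligands and luminal enzymes, whereas auxin degradation suits receptors with a cytoplasmic end to tag and also tests timing.

6. Freeze strains once verified, and maintain only those under test.

Arrays remain better for quickly screening many promoters, or when a weak promoter gives too little expression at single copy. For many genes across the same cells, cGAL drivers crossed to one UAS line per gene save injections, though expression levels are less physiological.

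Pilot the system on one previously mapped gene, with two operators scoring the same coded strains. Expect the time savings to begin with the second gene.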